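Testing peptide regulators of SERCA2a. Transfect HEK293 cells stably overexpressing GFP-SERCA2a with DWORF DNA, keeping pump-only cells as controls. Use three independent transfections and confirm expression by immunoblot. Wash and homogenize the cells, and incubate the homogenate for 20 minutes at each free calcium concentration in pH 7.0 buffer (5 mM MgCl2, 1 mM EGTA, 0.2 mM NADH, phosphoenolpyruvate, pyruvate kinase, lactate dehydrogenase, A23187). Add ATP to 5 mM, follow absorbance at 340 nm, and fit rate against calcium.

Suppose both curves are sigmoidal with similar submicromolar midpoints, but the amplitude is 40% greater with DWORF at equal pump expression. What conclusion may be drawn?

Let's start with what we measure. Each ADP produced costs one NADH, so the slope at 340 nm includes every ATPase in the homogenate, plus direct NADH oxidation. Activity that ignores calcium sets the floor of each curve and drops out of the fitted amplitude, even if that floor differs between samples.

What doesn't drop out is calcium-dependent background, such as endogenous calcium pumps or nucleotidases. Could that be most of our signal? We have overexpressed SERCA2a, which should dominate the rise at submicromolar calcium, while nucleotidases that accept either calcium or magnesium already have magnesium available throughout. Suppose, as a rough allowance, that background supplies 20% of the control amplitude. DWORF would have to triple it to give our 40% increase. If it is the same in both samples, it instead makes us slightly underestimate the stimulation.

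Next we ask what else differs between the samples. One was transfected, which could alter pump abundance or the leakiness of its membranes. But pump expression is equal, and A23187 prevents calcium from accumulating in either set of vesicles, so relief of luminal back-inhibition is an unlikely explanation. Both also receive the same calcium buffers, preincubation and ATP-regenerating system. An error in calculated free calcium would shift both midpoints together without creating an amplitude difference. A thapsigargin-treated aliquot would confirm the assignment to SERCA, though we have little reason to expect a surprise.

So we can conclude that DWORF increases the maximal calcium-dependent ATPase activity of SERCA2a by about 40%, with no detectable change in apparent calcium affinity. At equal expression, that means greater average turnover per pump. Because HEK293 cells have essentially no phospholamban, this supports activation that does not require displacing that inhibitor. We have measured ATP hydrolysis, so claiming an equal gain in calcium transport would take an uptake assay.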